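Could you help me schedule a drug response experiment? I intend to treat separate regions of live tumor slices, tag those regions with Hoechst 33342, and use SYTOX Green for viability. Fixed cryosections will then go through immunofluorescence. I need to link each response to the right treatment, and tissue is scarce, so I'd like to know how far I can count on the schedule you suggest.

Build the schedule around capturing both dyes early, because rehydrating your sections will spread them to every nucleus.

Include 16 µM Hoechst in the treated regions for the final 2 hours. Follow with 0.5 µM SYTOX Green for 1 hour, wash, and photograph the labeled surface of the whole slice. Fix, cryoprotect and cut serial 14 µm sections across the regions. Photograph Hoechst and the tissue borders with no liquid on the slide. Then immunostain that section or its neighbor, and match the images by their borders, never by the response.

Is success guaranteed? No. Dry sections do keep the delivery pattern, and the procedure is practicable, but how accurately the images align has not been established. Hoechst also moves sideways in living tissue, roughly half a millimeter in two days, and dry imaging cannot undo that. It is also uncertain whether dry sections yield trustworthy SYTOX Green counts.

Space your treatments generously, locate them by the dry band centers, and take viability from the whole-slice photographs.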